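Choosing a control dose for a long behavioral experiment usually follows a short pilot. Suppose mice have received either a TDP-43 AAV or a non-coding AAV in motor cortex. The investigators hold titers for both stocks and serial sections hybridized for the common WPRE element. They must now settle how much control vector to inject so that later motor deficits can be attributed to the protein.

The usual approach is to increase the control dose until staining matches, but this mistakes RNA abundance for delivery. Transcripts with no open reading frame tend to appear as sparse dots, while coding transcripts flood the cell body. The control can remain paler even when more is injected and the coding vector has destroyed many neurons. Chasing equal signal may therefore cause gliosis in the very animals meant to provide the behavioral baseline.

Instead, match genome doses by droplet digital PCR. In the pilot, use uninjected cortex to set a threshold that retains individual dots. Trace the zone containing labeled cells through the series, and divide its area within motor cortex by the whole motor cortical area. If coverage is comparable, keep the dose, however pale the control. If labeling is absent or displaced, troubleshoot the surgery and assay. For quantitative confirmation, measure cortical vector DNA before neurons degenerate.

This expectation has little direct testing behind it, so inspect the pilot for dotted versus filled cells. It does not apply to protein-coding controls such as GFP.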